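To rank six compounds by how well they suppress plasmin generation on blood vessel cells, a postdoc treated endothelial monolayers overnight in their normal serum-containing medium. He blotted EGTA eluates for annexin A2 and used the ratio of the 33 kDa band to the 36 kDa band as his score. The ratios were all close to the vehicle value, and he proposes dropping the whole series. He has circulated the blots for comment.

Most people would read that ratio as plasmin activity, but the fragment can come chiefly from a chymotrypsin-like protease, probably in serum. Plasmin's product is almost the same size, so even an effective compound could look inactive. Before discarding anything, he should compare untreated wells with fresh chymostatin (30 µM), α2-antiplasmin (0.66 µM), and both. If only the pair preserves the 36 kDa form, he should retest the compounds with chymostatin present, using the pair as the fully protected control. The supporting evidence is qualitative, so rankings need confirmation by a direct plasmin assay.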